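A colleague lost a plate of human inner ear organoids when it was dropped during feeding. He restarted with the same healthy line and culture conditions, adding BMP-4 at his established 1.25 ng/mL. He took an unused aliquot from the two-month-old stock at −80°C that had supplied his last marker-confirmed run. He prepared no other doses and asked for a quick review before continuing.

Continue with the single dose. Recalibrating to a day 3 epithelial thickness of about 36 µm matters when a different lot or supplier leaves BMP-4 potency unknown. This aliquot came from a recent, correctly stored preparation already proven on these cells, and dropping a plate changes none of that. A fresh dose series would spend cells on a settled question. He should simply keep the customary otic staining around day 21, since neither doses nor the thickness target have carried over consistently to every lab.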